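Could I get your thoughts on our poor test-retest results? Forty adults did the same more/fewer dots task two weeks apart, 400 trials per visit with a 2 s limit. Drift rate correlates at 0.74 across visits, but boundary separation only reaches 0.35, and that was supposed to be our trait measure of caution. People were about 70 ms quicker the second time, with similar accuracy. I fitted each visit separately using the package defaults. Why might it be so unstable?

My best bet is that people changed strategy by different amounts with practice. Faster responses at similar accuracy could reflect lower boundaries alongside better drift, or shorter non-decision time. A uniform shift would leave the correlation intact, but uneven shifts reduce it.

Next likeliest is estimation noise, since boundary trades off against non-decision time, especially when errors are rare. Third, your 2 s limit, even without a penalty, may encourage people to lower their boundaries within a trial, which default fixed-boundary models cannot capture. This doesn't happen in every task, and is less likely if responses finish well before the limit.

Start by fitting odd and even trials separately within each visit. Good agreement points to real change between visits, so add a practice session and standardise the speed and accuracy instructions. Poor agreement suggests noise or little spread between people. In that case, remove responses under 200 ms, fix the across-trial variability parameters, and fit both visits in one hierarchical model, for example in brms, estimating the retest correlation directly.

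Then plot observed and predicted accuracy by RT quantile. If responses approach the deadline, late accuracy falls towards chance and timeouts are rarer than the model predicts, compare a collapsing-boundary model in PyDDM.

With 40 people, your 0.35 has a 95% interval of roughly 0.04 to 0.60, so moderate reliability remains possible. If refitting doesn't help, average caution across several sessions or tasks before treating it as a trait.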